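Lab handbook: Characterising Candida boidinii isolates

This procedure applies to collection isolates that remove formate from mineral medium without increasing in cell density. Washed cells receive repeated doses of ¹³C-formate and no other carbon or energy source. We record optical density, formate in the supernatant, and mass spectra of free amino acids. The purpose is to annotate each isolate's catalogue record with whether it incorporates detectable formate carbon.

1. **Schedule the harvest for about 24 hours.** Extending the run to build signal can produce false negatives. Free pools turn over, and unlabelled biomass carbon can displace their label despite dosing, probably because the cells starve.
2. **Check consumption at each dose, every 5 to 12 hours.** Use (previous post-dose concentration − present concentration)/(hours × optical density). Harvest early after a sharp fall, which warns that assimilation may be stalling.
3. **Add 2-hour and 72-hour samples on an isolate's first run.** Our default comes from sparse evidence in Komagataella phaffii, and another species or preculture may shift it. Do not copy methanol schedules, since methanol yields up to twice the NADH and can sustain labelling for days.
4. **Include replicates and unlabelled-formate controls.** These establish scatter and natural isotope background.
5. **Quench in 60% methanol at about −27 °C, filter rapidly, and extract in hot 75% ethanol.** Delays let the pools change.
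6. **Score the reduction in M+0 fraction against controls.** It must exceed analytical error and scatter. Never enter a negative from a late sample alone, because earlier label may have disappeared.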